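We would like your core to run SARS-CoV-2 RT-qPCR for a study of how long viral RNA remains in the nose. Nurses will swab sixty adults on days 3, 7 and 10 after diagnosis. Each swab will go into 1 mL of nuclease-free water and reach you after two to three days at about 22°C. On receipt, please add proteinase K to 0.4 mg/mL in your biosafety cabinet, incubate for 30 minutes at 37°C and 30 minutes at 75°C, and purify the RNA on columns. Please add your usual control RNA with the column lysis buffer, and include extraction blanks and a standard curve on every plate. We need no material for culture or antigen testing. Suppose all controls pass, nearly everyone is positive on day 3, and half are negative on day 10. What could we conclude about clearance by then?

A negative result means that too little intact target reached the reaction, and reading it as clearance requires that RNA on the swab survived the journey. Clean blanks argue against contamination, the standard curves show that amplification worked, and recovery of the control RNA makes column failure or inhibition unlikely. That control enters with the lysis buffer, however, so it says nothing about transport or either incubation.

Those steps offer real opportunities for loss. Water stops being nuclease-free when a nasal swab enters it, and it ruptures cells without inactivating their RNases. RNA inside intact virions may last for days at 22°C, but RNA released from cells or damaged particles is much more vulnerable. Proteinase K arrives too late to prevent that loss. Without a denaturant it may also leave some RNase active, able to attack genomes released by heating before the lysis buffer is added.

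Would nearly universal positivity on day 3 show that the loss is harmless? Early samples often contain so much RNA that they remain positive after losing most of it. For illustration, a hundredfold loss leaves ten thousand copies from a million, but turns fifty copies into a probable negative. Identical handling can therefore spare the early results and erase the late ones. Late samples may also hold less of their RNA in intact virions, making the fraction lost greater. Either effect would make clearance appear earlier while every control passed.

The result would support a fall in viral RNA between days 3 and 10, and would show that half the participants had none detectable after this handling. It would not establish that half had cleared it. The direction of the bias is clear, although its size could be modest or large and cannot be recovered from these data.

Since neither culture nor antigen testing is needed, the swabs should go directly into a validated guanidinium transport medium compatible with the columns, replacing the water and preliminary incubations. That change should be made before the first participant is sampled.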